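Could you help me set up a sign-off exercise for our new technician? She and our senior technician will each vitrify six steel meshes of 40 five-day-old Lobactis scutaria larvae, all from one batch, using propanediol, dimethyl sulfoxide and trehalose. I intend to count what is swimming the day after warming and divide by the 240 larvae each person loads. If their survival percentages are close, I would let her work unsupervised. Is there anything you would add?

Add a size measurement. This protocol gives normal-looking swimmers with about a third to a half of the usual volume, probably because larvae crack into pieces that keep swimming. Equal counts could therefore conceal unequal numbers of survivors.

At 24 hours, count each person's normally shaped, directional swimmers. Photograph them and untreated larvae of the same batch and age with a stage micrometer, in a shallow well with a flat meniscus. Fit ellipses and calculate V = (4/3)πb²c, where b and c are half the major and minor axes. Compare histograms and medians across all three groups.

Is that certain to show they save equally many larvae? No. You can rely on it to reveal a size shift, but it cannot distinguish splitting from shrinkage or yield corrected survival. If double counting matters to you, have both vitrify some larvae singly and recover them in separate wells, where two or more swimmers at 24 hours demonstrate splitting.

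Base the sign-off on swimmers recovered per larva loaded together with volume relative to controls.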